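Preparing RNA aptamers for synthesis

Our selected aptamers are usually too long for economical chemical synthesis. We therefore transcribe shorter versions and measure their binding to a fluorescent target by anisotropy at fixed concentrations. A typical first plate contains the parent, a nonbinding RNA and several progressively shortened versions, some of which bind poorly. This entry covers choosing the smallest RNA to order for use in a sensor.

A run of nonbinders does not establish that the deleted bases are needed. Part of an unnecessary stem may remain and disturb the binding core, so an even shorter RNA may work.

1. Predict or probe the parent's fold, and plan endpoints that eliminate entire domains. Simply landing in an unpaired stretch can still leave a troublesome remnant.

2. Keep cutting beyond the failures. This step matters most, because adjacent endpoints can share a defect that repeat plates cannot reveal. Put several ends 5–10 nt apart just past each domain's inner edge. If the fold is uncertain, start with cuts every 20–25 nt.

3. Compute (candidate − nonbinder)/(parent − nonbinder), and set a threshold from the spread of control wells. Binding shows that the missing sequence is unnecessary under these conditions, whereas failure is ambiguous.

4. Draw the boundary at the shortest reproducible binder, even if longer candidates fail. Look for neighbors that also bind. Finish only when deeper cuts, including loss of the next complete domain, remain negative, since stopping earlier can leave the aptamer needlessly long.

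5. Test both end trims in one molecule, because either end might compensate for the other. Check competition with the parent for the target to support an unchanged binding site.

6. Mutate only after this, so that effort goes into the core. Compare internal deletions with equal-length scrambles and with length added back at either end. Rescue suggests a need for length or spacing.

7. Try both core and parent in the sensor. Retain flanks when transferring the aptamer, because a minimal piece may fail in new surroundings.

We do not know how often binding returns, and its return would not prove misfolding. Step 2 checks for recovery in your aptamer. If none appears, use the last working endpoint before the failures.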